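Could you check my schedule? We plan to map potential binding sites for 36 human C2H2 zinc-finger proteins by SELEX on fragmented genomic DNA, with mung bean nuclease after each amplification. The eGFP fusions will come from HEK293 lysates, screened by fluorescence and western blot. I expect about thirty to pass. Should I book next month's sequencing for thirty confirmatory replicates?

Most people would ask about single-stranded artifacts, but your nuclease step already addresses those. My concern is that you forecast finished results from a count of starting materials that look healthy. That runs high whenever the last task asks more than the inspection did. After certain drugs, Leishmania parasites still look alive under the microscope, yet most cultures never recover. Your blot is similarly silent about whether a protein will enrich particular sequences, so most of those replicate slots would have nothing to confirm.

Even with good bands, and despite the human host, lysate gives motifs for only about one protein in six, or six of your 36. Wheat germ extract should give around twenty. The gap is approximate and its cause is unknown. Spend the coming weeks moving the inserts into an SP6 wheat germ vector, budget 5 µL of reaction per selection per cycle, and book replicates once you have counted enriched motifs. Schedule lysate afterwards, for the failures.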